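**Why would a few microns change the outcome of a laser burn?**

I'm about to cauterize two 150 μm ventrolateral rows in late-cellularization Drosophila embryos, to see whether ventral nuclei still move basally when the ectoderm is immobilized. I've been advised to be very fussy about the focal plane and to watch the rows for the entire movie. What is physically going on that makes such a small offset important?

The mechanism is unsettled, but the practical pattern is this. Anchors made 2–5 μm below the tissue surface resist the pull and then detach, allowing more normal movement to resume. Anchors made at the boundary between epithelium and vitelline membrane can last through mesoderm invagination. The basis is hands-on experience, without a side-by-side test of depths.

One possible explanation is that the laser fuses cells to the stationary vitelline membrane, so a deeper focus produces a weaker bond. Another is that release depends on local pulling force and laser damage to the cells, in which case dose and row position would matter.

Your procedure is the same under either account. Put the focus as close to the vitelline membrane as possible, and readjust it along each row, since a single plane will not follow a curved embryo. Then take a frame every 15–20 s and inspect kymographs for burns coming loose or ectoderm tearing away. Count nuclear movement as occurring under restraint only up to the first release, and analyse later movement separately.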